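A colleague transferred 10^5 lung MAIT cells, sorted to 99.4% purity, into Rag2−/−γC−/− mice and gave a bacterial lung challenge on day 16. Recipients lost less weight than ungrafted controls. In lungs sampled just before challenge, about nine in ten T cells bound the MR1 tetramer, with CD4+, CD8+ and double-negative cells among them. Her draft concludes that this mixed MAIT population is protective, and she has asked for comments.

Profiles like this arise when a trace of conventional T cells passes through the sorter and then proliferates in a host without lymphocytes. The tetramer-negative tenth could account for some of the protection, so the conclusion is premature.

She should repeat the transfer with intraperitoneal anti-CD4 and anti-CD8, at 0.1 mg apiece, on day 2 and on day 5 or 6. Dosing should end there, and challenge can stay on day 16. Ungrafted controls should get the same injections.

She need not give up her mixed population to do this. Many MAIT cells display these targets, yet the graft goes on to reach nearly the same frequency, with a broadly wild-type subset balance, while conventional T cells fall below detection. Any remaining protection should therefore be assigned to MAIT cells collectively.

Since subset preservation has been described only roughly, she should verify it against her input and untreated recipients. She should also count cells, because a rise from 90% to almost 100% tetramer-positive can reflect contaminant removal alone.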